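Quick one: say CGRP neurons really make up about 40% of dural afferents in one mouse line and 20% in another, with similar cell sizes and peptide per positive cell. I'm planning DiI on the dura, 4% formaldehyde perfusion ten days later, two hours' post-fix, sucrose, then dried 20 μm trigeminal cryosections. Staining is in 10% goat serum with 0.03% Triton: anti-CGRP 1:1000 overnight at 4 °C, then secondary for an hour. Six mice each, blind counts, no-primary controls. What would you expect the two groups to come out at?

I'd expect about 40% and 20% of DiI-labelled neurons to be CGRP-positive, with the twofold difference clearly visible.

The step I'd think twice about is the detergent, because DiI sits in membranes and Triton can extract it or let it spread. But 0.03% is about a tenth of the usual staining concentration, and retrogradely transported dye accumulates in bright puncta within the soma, so the cells should remain identifiable. Some dimming would reduce the number you count, but it would only shift the percentages if it depended on CGRP status. Meanwhile, sectioning and drying open the cells enough for an overnight primary to reach an abundant peptide at that detergent level.

Ten days is adequate for transport, and the fixation suits CGRP. Similar cell sizes and peptide content mean that positive cells are equally detectable in both lines. If you count roughly 100 to 200 labelled neurons per mouse, expect individual animals to scatter by several percentage points, with six per line comfortably separating the means.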